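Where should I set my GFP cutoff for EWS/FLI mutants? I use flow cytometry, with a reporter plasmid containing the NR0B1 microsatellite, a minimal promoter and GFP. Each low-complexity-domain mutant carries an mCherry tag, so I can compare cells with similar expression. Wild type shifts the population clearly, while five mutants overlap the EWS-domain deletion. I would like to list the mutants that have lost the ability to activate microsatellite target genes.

The usual approach is to call anything overlapping the deletion dead, but your reporter only asks whether the repeat suffices. A mutant can barely register there, perform like wild type on the native promoter, and partly rescue endogenous targets. Reading GFP does not restore the missing context. Put about 1.6 kb of native NR0B1 promoter, with the same repeat, before GFP. Run every mutant on both reporters at matched mCherry, with separate deletion-based cutoffs. List only double failures as inactive in these assays. The supporting evidence is slim and luciferase-based, so check representatives, including negatives, by knockdown and rescue.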